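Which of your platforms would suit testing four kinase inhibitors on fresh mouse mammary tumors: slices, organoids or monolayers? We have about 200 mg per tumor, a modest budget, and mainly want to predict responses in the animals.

I'd use slices. I don't have platforms of my own, but of those three, slices best preserve the stroma and architecture that shape kinase inhibitor responses, and they give an answer within a week. They're also cheap if you can borrow a vibratome.

1. Collect tumors into cold medium and slice within an hour or two. Embed in low-melting agarose and cut at 250 to 300 µm, avoiding necrotic areas. From 200 mg, plan on roughly 15 to 25 small usable slices, and fix one immediately as a baseline.

2. Culture on porous inserts at the air-liquid interface, since submerged slices become hypoxic. DMEM/F12 with 2 to 5% FBS, insulin and antibiotics is a reasonable start. Leave out added EGF, which can mask drug responses.

3. Test each inhibitor at two concentrations in duplicate, which takes 16 slices, plus three or four matched DMSO controls. Choose one concentration near the achievable mouse exposure, allowing for protein binding, and one three to five times higher. If tissue is short, drop the higher dose.

4. Treat for 48 to 72 hours, refreshing daily. Measure resazurin before and after so each slice is its own baseline, then fix for Ki-67 and cleaved caspase-3.

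5. Repeat with at least three to five independent tumors, spreading slices from different regions across treatments.

Run one untreated pilot first to check that your model stays healthy for three days, because deteriorating controls make drug effects unreadable.

Organoids are better if the tumors are too soft to slice, or if you need full dose curves, longer treatment or a renewable stock. They cost more in matrix and lose most stroma. Cryopreserve minced offcuts in 90% FBS with 10% DMSO to keep that option open. Monolayers are cheapest and fine for confirming target inhibition, but are the weakest predictors.

None of these captures drug clearance or blood supply, so they'll underestimate an inhibitor that works mainly through VEGFR. Check your best and worst compounds in a small animal study before trusting the ranking.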